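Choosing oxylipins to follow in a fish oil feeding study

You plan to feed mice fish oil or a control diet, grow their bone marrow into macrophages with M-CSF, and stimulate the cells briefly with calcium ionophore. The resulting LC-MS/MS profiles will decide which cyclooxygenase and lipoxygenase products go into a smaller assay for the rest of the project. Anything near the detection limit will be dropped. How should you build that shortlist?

A shortlist drawn straight from those profiles risks discarding mediators that the cells can make in useful amounts. M-CSF-derived C57BL/6J macrophages release substantially less product overall after 2.5 µM A23187 for 15 minutes than after 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours. The latter strongly raises most mediators, including cyclooxygenase products and those classed as 5-, 12- and 15-lipoxygenase products. The longer exposure may account for the gap.

Remedy: Make conditioned medium your default, and confirm the choice locally, since not every lab gets the same order. Split cells from three or more same-sex mice across both stimuli and both durations. Include matching vehicles, with 1% uninoculated broth for conditioned medium, and measure viability. Run cell-free blanks so that a lipid from the broth does not earn a place on your list.

Retain ionophore if its best yield of candidate mediators above blank ties or wins and the cells stay viable. Otherwise, profile both diets with a single batch of conditioned medium for 3 hours, and only then drop weak analytes.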